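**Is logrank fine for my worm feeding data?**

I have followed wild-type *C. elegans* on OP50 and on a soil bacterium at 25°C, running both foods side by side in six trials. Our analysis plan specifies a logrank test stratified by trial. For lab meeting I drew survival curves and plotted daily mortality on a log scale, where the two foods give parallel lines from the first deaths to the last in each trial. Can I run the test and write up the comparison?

Yes, go ahead as planned. Logrank causes trouble when a food changes mainly early mortality, as *E. coli* diets often do at 25°C. The mortality lines then separate in young adults and later meet or cross, and the late deaths wash out the difference. Someone expecting that pattern should prespecify an early-weighted Wilcoxon test.

Your lines stay parallel on a log scale throughout life. That means the ratio of mortality rates is roughly constant, which is exactly where logrank performs best. Giving late deaths less weight would discard useful information.

With R's survival package loaded, run `survdiff(Surv(day, dead) ~ food + strata(trial), data = worms, rho = 0)`, coding lost animals as censored. You have only one comparison, so there is no multiplicity correction to make.

A hazard ratio from a Cox model stratified by trial is a fair summary here. To show the effect in days, also provide the difference in Kaplan-Meier mean lifespan with its confidence interval and each group's age at 75% mortality. Include your mortality plot so readers can see why the test fits.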